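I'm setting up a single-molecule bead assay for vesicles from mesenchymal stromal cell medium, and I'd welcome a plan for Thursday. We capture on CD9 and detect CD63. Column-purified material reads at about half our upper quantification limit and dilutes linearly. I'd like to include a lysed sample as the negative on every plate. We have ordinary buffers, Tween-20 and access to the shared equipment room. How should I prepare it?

Make the negative by sonicating for roughly 20 minutes. Your assay registers any membrane piece with CD9 and CD63 together, and mild lysis probably increases the number of such pieces. With Tween-20 at up to 15%, a two- to threefold rise is possible, which could put your intended negative above range.

1. Divide one batch into five equal portions, adding no detergent.
2. Sonicate them for 0, 5, 10, 20 or 30 minutes, with cooling throughout.
3. Plate the same vesicle input from each, plus a blank.
4. Subtract the blank's average enzymes per bead from every reading, then divide each result by the corrected zero-minute value.
5. Use the first time at which that ratio flattens near zero for future plates.
6. If you have CD9-only and CD63-only assays, confirm that both proteins remain detectable. Otherwise, epitope damage could explain the drop.

This advice rests on limited evidence from CD81/CD63 on plasma vesicles, so treat Thursday's run as the check for your own markers and source.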